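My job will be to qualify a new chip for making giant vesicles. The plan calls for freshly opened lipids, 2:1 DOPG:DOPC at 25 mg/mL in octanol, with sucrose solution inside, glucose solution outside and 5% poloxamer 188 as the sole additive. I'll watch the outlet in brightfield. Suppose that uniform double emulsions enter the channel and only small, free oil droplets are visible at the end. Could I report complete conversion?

People tend to ask about degraded lipid first, but ours will come from new ampoules.

I would, though, be inferring a product from its by-product, in a process whose stabiliser dose was chosen for different surroundings. Where interfaces rearrange in a surfactant-rich liquid, a fragile film can rip, possibly under Marangoni stresses, the pull from gradients in tension. The oil comes free whether the film survives or not.

In this plan there's no glycerol, and under that condition 5% poloxamer can rupture vesicles during dewetting. It isn't inevitable: experience runs from near-total loss to routine success, and the difference is unexplained. Because bilayers barely show in brightfield, either outcome could give the picture I'm imagining. I might report full conversion with a yield close to zero.

So I could only say that the oil had detached. To say more, I'll run a small batch with calcein inside and a fluorescent lipid in the membrane, and count the outlines that remain filled. If they're abundant, 5% works in our hands. If the dye is spread through the channel with hardly any vesicles, I'll try 1 mg/mL poloxamer outside and 0.2 mg/mL inside, a working point from one setup.

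If I then see lingering caps, I'll set droplet diameter to about 1.2 times the channel height and mean speed to about 1 mm/s. The conversion I report will be intact, dye-filled vesicles per double emulsion formed.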